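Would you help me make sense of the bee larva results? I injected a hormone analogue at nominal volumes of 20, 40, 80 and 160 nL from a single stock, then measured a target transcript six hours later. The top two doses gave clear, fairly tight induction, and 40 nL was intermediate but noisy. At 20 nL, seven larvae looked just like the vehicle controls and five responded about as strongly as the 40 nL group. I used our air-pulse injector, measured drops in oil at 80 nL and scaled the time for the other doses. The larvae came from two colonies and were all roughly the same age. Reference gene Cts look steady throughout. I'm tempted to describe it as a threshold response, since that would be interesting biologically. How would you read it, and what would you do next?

My best bet is that the 20 nL shots sometimes failed, so I wouldn't call it a threshold yet. Volume rarely scales with time at short pulses, because pressure must build and overcome surface tension at the tip. Misses mixed with oversized shots would explain both your split and the noise at 40 nL. Steady reference Cts say nothing about delivery.

Leakage from the wound is the next candidate, followed by real differences in sensitivity between colonies or developmental stages.

- First, sort the twelve larvae by colony, needle and injection order. A colony split suggests biology, whereas a needle or order effect suggests delivery.
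- Fire twenty shots into oil at each original setting with a similar needle, counting misses. Diameters should be about 337, 424, 535 and 674 µm. Scatter at the low end implicates the injector, although good drops don't guarantee delivery into larvae. If yours starts a small pump for each shot, full pressure with shorter pulses may steady the small doses by building pressure faster, so check that in oil too.
- Repeat with every larva receiving 80 nL, varying the concentration instead and matching the solvent. This also removes volume as a confound. Add a dose either side of the lowest, balance colonies, and include an inert fluorescent tracer to score delivery before seeing the qPCR.

If larvae with confirmed, equal doses still split into two groups, you have a good case for a threshold. Meanwhile, plot individual points and label the doses as nominal.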